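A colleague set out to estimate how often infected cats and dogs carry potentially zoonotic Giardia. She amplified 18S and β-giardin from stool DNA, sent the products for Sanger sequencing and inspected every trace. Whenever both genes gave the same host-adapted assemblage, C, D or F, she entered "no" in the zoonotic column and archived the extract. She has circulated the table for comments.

The table establishes which host-adapted assemblages are present, but its negative entries are unsupported. When an animal carries two assemblages, a PCR may copy one so preferentially that the other leaves no mark on the trace. Many mixtures appear only when loci are compared. Since 18S and β-giardin both often miss B, their agreement cannot exclude it. β-giardin can also overlook A.

She should retrieve the extracts and revise the work as follows.

1. Build a panel whose members cover one another's gaps. Keep 18S for screening, confirming that the fragment includes the 5′ positions that distinguish F. Use β-giardin and glutamate dehydrogenase (GDH) with it. GDH often fails to amplify but can uncover B that both others miss.
2. Apply the entire panel to every sample, however consistent its earlier results. Triose-phosphate isomerase or assemblage-specific PCRs are reasonable extras, subject to checking.
3. Keep every assemblage observed, without voting. F, F and B indicates a probable mixture. Repeat unexpected findings, since contamination and recombination are alternative explanations.
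4. Rewrite the zoonotic column, which is the most important correction. Reliable A or B anywhere means "yes". "No" means none detected by successful assays able to reveal both in mixtures. Everything else is "undetermined", including all her current negatives until further testing works.
5. Assess each assay for each assemblage, treating cats and dogs separately. Divide the number of samples it detected by the number detected by any assay. This flatters sensitivity because infections missed by the whole panel are uncounted. Known DNA mixtures give a more direct test.
6. State zoonotic frequency as "at least" the observed proportion, and give the number undetermined.

Evidence for these assay preferences is limited, and other primers may behave differently, so she should not adjust her estimate with borrowed detection rates. Nor would finding A or B prove that a pet had infected anyone.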